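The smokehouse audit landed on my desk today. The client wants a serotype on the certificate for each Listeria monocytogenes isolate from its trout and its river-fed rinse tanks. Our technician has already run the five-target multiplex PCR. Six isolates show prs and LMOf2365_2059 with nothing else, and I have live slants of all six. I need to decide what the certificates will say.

I cannot certify 1/2b, or even "1/2b, 3b or 7," yet. A 4b clone missing LMOf2365_1900 gives these bands, as do 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both turn up in surface water like the tank supply. Another PCR would agree with the first, because the gene content really is as shown. I will send the slants for complete serology, since O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b. Meanwhile, I will write "PCR profile IIb, serotype unconfirmed."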